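Chemical traps are meant to time how quickly an enzyme closes, by catching the closed form as it appears. But a mutation can slow the trapping chemistry itself. The curves still look excellent, and the delay is wrongly assigned to closure.

Raman microscopists face something similar when they turn liquid crystal molecules with a voltage. Switching also changes how the sample bends light, so an optical difference between depths looks like a molecular one. In both fields, the thing being varied tampers with the gauge.

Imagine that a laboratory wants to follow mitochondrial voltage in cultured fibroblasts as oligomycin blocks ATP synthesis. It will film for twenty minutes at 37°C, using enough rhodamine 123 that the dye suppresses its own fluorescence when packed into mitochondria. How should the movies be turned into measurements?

Rising voltage pulls dye out of the cytosol, darkening the cell. That gauge relies on steady mitochondrial brightness, as the others rely on fast trapping and fixed optics. In insulin-secreting tumour cells, oligomycin can dim the mitochondria themselves, creating a repeatable but fictitious voltage rise. Fibroblasts need checking for the same fault.

The laboratory should measure the nucleus, where dye tracks that in the cytosol. At about 0.2 µm per pixel, spatial filtering can pick out mitochondria, and overlaying all frames reveals nuclear patches they never visit. Measure those patches in the original images, minus background, and chart mitochondrial brightness separately. Darkening counts as evidence of higher voltage only when the nucleus shares it.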